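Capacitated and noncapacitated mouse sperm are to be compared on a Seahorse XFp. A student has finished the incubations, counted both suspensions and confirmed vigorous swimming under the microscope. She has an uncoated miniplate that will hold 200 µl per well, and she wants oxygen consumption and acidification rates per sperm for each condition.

Each reading comes from a temporary 2 µl chamber, so evenly suspended sperm contribute in the proportion 2/200, or 1%. A conventional million-cell load supplies only 10,000. Measuring 80,000 therefore requires loading about 8 × 10⁶ per well, with no attachment needed. Because the chamber reopens between readings, mixing replenishes oxygen and rates stay stable despite the density. Confirm this recovery in the raw trace.

The same geometry sets the denominator. Mix and count each well afterward, then calculate rate per sperm = measured rate / (sperm per µl × 2 µl).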